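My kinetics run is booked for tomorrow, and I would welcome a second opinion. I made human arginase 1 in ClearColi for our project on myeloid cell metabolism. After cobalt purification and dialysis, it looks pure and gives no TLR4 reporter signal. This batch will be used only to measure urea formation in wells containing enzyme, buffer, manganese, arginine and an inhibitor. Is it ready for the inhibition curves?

A quick verdict that it needs more cleanup would cost you a day for nothing. That concern applies when ClearColi protein meets human innate immune cells, which can respond to bacterial contaminants that TLR4 tests miss. In that setting, you would use polymyxin B resin and verify the outcome on CD14-rich monocytic reporters. Your wells contain no cells, so immune stimulation cannot contribute to the urea signal. Keep your booking. Include no-enzyme and no-inhibitor controls, confirm that product accumulates linearly with time, and fit the inhibition curves as you normally would.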